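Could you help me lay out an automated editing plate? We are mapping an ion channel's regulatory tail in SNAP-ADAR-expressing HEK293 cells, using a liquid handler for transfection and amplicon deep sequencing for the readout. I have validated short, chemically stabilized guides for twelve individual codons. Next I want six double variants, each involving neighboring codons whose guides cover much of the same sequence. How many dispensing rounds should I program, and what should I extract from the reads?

Program one round for the RNA readout, with both guides for each variant premixed at their validated doses. Separate rounds or six new dual-site guides would make sense if a bound guide shut its neighbor out for long. Guides of this kind appear to let go after editing, even though they persist in the cell, so the same transcript can receive both changes.

That expectation has a small evidence base, so test it for every pair. Add wells in which each guide is accompanied by a non-overlapping guide that also recruits SNAP-ADAR, with the total dose held constant. Avoid raising doses as a precaution, because all guides draw covalently on one supply of enzyme.

At harvest, block leftover guides with complementary DNA before making cDNA. Compute G/(A+G) from read counts at each position. Also count reads carrying both edits, since separate site percentages cannot tell you how much double variant you made.

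Where a guide suffers beside any partner, titrate the dose. Where it suffers only beside its overlapping neighbor, try staggering or redesign for that pair.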